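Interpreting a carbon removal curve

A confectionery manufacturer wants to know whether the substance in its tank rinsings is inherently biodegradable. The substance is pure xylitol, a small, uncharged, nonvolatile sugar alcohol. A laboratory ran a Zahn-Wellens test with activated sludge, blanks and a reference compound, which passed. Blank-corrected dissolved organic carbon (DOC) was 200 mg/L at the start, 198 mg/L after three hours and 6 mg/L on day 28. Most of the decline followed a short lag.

The usual calculation applies. Subtract the blank from each reading, then take removal as 100 × (1 − final DOC/three-hour DOC). Here that is 100 × (1 − 6/198), or 97%, well above the 70% normally taken to show inherent, ultimate biodegradability.

Before accepting such a figure, ask whether carbon could have left solution without being degraded. This is a real concern for polymers, even soluble ones, and for chemicals that tend to stick to surfaces. A polymer can remain dissolved at three hours and later release fragments that bind to sludge or glass. For those materials, a claim of biodegradation needs oxygen uptake measured alongside DOC in the same sealed bottles.

Xylitol offers no such route. It is a small, neutral, very hydrophilic molecule with no appreciable tendency to sorb, and microbes feed it into ordinary sugar metabolism. It cannot be lost by evaporation either. The disappearing carbon is therefore becoming carbon dioxide and cells, and no further experiment is needed. Report xylitol as inherently biodegradable, with 97% DOC removal in 28 days.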